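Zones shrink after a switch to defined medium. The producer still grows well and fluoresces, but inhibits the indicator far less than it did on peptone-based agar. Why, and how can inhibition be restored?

My best bet is that the defined medium supports growth but yields less of the antibiotic. Peptone supplies amino acids and other precursors, while the glucose and high phosphate in many defined recipes can repress secondary metabolism. If this is a fluorescent pseudomonad, the glow probably reflects pyoverdine, suggesting that the siderophore alone does not explain the original zones.

I would test these changes side by side, with both original media as controls.

- Missing amino acids are the first suspect, so add 0.2 to 0.5% casamino acids, with 0.5% peptone on a separate plate. If casamino acids work, test amino acid groups to rebuild a defined recipe. If only peptone works, try 1 mM tryptophan, which acid hydrolysis destroys.
- Carbon source or phosphate may be suppressing production, particularly if peptone fails to rescue it. Try 1% glycerol as the carbon source, and separately reduce phosphate to 1 to 2 mM, buffering with 50 mM MOPS at pH 7.
- Iron may be too scarce, since strong fluorescence suggests limitation and products such as cyanide and some phenazines are favoured by iron. Try 10 and 100 µM ferric chloride. If the remaining zones vanish instead, you should lower the iron. That fits either iron competition or a separate antibiotic made only in low iron, so test the purified siderophore at the level your strain makes before crediting it.
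- The indicator may be less susceptible, because pH and magnesium or calcium levels affect many antibiotics. Match the pH to the old agar and keep magnesium at about 1 mM or less.

To separate production from susceptibility quickly, grow the producer on both media and transfer cell-free plugs from beside the colonies onto indicator lawns on both. If zone size follows the source of the plug, production has changed. If it follows the lawn medium, the assay conditions are responsible. Keep agar depth and indicator inoculum constant.

Should no supplement help, give the producer a two to four day head start, then overlay the indicator in soft peptone agar. Production often just starts later on defined medium.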